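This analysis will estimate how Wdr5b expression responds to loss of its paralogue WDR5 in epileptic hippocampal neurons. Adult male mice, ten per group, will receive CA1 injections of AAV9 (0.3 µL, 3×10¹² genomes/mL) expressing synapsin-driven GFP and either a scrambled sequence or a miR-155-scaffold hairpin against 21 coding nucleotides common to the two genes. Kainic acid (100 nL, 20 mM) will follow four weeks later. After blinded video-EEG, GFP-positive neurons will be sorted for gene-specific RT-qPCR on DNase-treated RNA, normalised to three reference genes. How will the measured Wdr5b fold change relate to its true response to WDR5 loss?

The measured fold change will be lower than the true response of Wdr5b to WDR5 loss, and it may even point in the opposite direction. The hairpin targets 21 nucleotides shared by both genes, so it will silence Wdr5b directly in the same neurons in which it silences Wdr5.

Off-target silencing is often only a possibility arising from partial matches. Here the match is perfect, and the affected transcript is the one being measured. Roughly, the observed fold change will be the true response multiplied by the fraction of Wdr5b RNA that escapes the hairpin. For illustration, a twofold compensatory rise combined with 70% silencing would read as 0.6, an apparent decrease. Wdr5 knockdown cannot supply a correction factor, because the same site may be silenced with different efficiency in the two transcripts.

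Gene-specific primers, DNase treatment and reference genes will measure the remaining RNA accurately but cannot remove this bias. The scrambled control does not share it, and sorting selects precisely the cells that have it. A fall or no change will therefore be uninterpretable, while a rise would give only a lower bound. Any seizure difference would likewise reflect knockdown of both genes.

Before injecting, we should replace the hairpin with two independent ones against sequences unique to Wdr5, and confirm with a Wdr5b reporter that neither silences the paralogue directly.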